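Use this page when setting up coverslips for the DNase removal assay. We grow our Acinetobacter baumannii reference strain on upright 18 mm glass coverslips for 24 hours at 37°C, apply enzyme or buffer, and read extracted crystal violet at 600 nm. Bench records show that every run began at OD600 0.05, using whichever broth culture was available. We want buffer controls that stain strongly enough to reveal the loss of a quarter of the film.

Biofilm readings reflect how the starter was grown, with static cultures giving much more than shaken cultures at equal inoculum OD.

1. Grow a dedicated starter for about 24 hours at 37°C without agitation, because dilution will not cancel the effect of shaking.
2. Mix at harvest and dilute directly to OD600 0.05, since a shaken subculture could lose the advantage.
3. Use that starter for both enzyme and buffer coverslips, so their histories match.
4. On first use, compare three independent starters grown each way, because the gain's size is uncertain.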